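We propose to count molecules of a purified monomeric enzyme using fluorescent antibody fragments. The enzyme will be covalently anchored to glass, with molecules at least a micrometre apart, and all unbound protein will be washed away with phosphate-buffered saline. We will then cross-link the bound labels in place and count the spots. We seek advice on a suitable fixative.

Many reviewers would ask whether buffer amines will consume the fixative, but phosphate-buffered saline contains none.

I paused instead over cross-linking purified material, since bonds between colliding particles can turn many small objects into a few large ones. In concentrated protein solutions, 1% formaldehyde can do this within 10 minutes and can disorder assemblies too. That is why solution scattering calls for BS³ at 1-10 mM, or a brief exposure to 0.1% formaldehyde.

Aggregation, however, requires molecules to meet. These are nanometres across and anchored a micrometre apart, with no free protein to bridge them. There is also no ordered assembly whose shape must survive. Cross-linking cannot merge their spots, so ordinary fixation is appropriate. Apply 1% formaldehyde for 10 minutes, quench, rinse and count.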